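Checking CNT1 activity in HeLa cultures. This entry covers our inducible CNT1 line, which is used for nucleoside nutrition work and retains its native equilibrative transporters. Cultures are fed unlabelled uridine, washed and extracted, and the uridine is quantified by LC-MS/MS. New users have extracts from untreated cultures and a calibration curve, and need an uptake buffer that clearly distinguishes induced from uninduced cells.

1. Compare no inhibitor, 50 nM NBMPR and 5 µM dipyridamole in both groups. Fuller blockade with dipyridamole can raise uridine controls proportionally more than induced cells.
2. Give each condition substrate-free blanks. A raised blank suggests trapped cellular uridine, although that mechanism is untested.
3. Choose the highest induced/uninduced ratio, leaving blanks unsubtracted because subtraction destabilises it. NBMPR is the likely choice, but that expectation comes from CNT3 in another host.
4. Repeat for each new substrate, because drugs such as gemcitabine can escape this penalty.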